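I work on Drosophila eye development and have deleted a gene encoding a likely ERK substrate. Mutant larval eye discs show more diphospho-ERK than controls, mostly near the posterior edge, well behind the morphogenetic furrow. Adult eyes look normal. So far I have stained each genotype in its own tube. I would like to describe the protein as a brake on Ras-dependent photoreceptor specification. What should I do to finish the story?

Calling it a brake now could get its function backward. In the worm germline, losing rskn-1 adds diphospho-ERK at the gonad loop, yet suppresses activated Ras and enhances weak mpk-1, the ERK mutant. The small oocytes caused by Ras are linked to activation elsewhere, in early pachytene. A substrate that both relays a signal and feeds back on it could explain this, although that mechanism is unproven. The evidence rests on one allele, so test your own gene as follows.

1. Make the staining comparable. Prelabel each genotype with a different marker antibody, pool the discs for diphospho-ERK staining, and image them on one slide with exposure set on wild type.

2. Score the furrow, the zone of photoreceptor recruitment and the posterior edge separately. Ask whether signal changes in cells while they are choosing their fate.

3. Count photoreceptors in the single mutant. Late extra staining with normal counts gives no reason to expect enhancement of Ras. For a substrate, take suppression seriously.

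4. Cross the deletion into both an activated Ras background that makes extra R7 cells and a weak rolled (ERK) background that loses them. This step matters most. Removing a brake should add further R7 cells in the first and restore them in the second. Fewer R7 cells in both means your protein promotes specification.

5. Compare all genotypes at two rearing temperatures, such as 20 and 25 °C, since even null phenotypes can depend on temperature.

6. Confirm the direction downstream, ideally with phosphorylation of another ERK substrate in the same cells, and look for delayed differentiation.

Hold any phosphatase mutant you use as a control to these standards too. Worm labs still disagree about whether lip-1 loss increases or decreases germline signaling. Finally, limit your claim to the cells and outcome you actually scored.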